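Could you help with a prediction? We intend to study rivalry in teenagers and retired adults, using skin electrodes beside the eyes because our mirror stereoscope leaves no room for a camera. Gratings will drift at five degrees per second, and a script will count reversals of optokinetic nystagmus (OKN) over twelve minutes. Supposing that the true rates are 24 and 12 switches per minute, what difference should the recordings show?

Between the events and your totals stands an algorithm that can both overlook and invent them. Overlooked events usually grow in number with the real ones, but invented ones may depend only on recording time. Together they flatten the relation between truth and measurement.

Purely for illustration, let your script catch 75% of switches and invent four per minute. The teenagers would read 22 and the retirees 13, so an age effect of twelve would look like nine.

OKN counts tend to err in just this way, overstating slow switchers and understating fast ones despite correlating well with reference counts. Those two errors are the probable cause. I would suspect a gap below twelve with electrodes too, but that needs checking, and extra blink artefacts in the teenagers could even widen it.

Have slow and fast switchers of both ages report rivalry and watch physical reversals while wearing the electrodes. For each group, fit measured rate = h × reference rate + f, where h is the fraction caught and f the false detections per minute. Compare the coefficients, blinks and signal loss between ages. With shared errors, divide your gap by h. Otherwise, convert each group's rate using its own (measured − f)/h before subtracting.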